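A decayed nitric oxide donor is meant to show how brain receptors signal when the active compound is gone. Yet stock aged in light and air can almost abolish their responses, probably through breakdown products, making it a treatment in itself.

Geochemists likewise subtract extracts of fresh crushed rock to estimate what weathering has made. The fresh rock can yield more, probably because crushing exposes reactive surfaces, and the estimate turns negative. Both supposed blanks carry activity of their own.

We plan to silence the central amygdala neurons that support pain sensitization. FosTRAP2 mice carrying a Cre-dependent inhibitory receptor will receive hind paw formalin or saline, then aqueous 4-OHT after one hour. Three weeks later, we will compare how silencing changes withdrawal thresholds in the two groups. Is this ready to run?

The comparison rests on a sham, and an active sham conceals whatever it shares with the treatment. Like crushing, injection leaves its own signal: handling and puncture activate amygdala neurons, which early 4-OHT can capture. Both groups would then have these cells silenced, potentially obscuring a pain-specific role.

Change the timing first. Labeling from saline alone persists at a two-hour delay but is near baseline by five, when formalin still drives it. Move 4-OHT to five hours. Because that figure is provisional, compare two and five hours in reporter mice, alongside 4-OHT alone, and commit the silencing cohort once saline sits near baseline and formalin clearly above it.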